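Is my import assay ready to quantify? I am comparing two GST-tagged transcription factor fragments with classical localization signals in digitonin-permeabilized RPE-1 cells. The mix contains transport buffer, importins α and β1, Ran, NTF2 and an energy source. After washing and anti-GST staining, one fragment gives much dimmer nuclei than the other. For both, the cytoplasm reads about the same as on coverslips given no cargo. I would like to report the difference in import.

Yes, go ahead with your present buffer.

These assays can mislead when cargo binds to what remains of the cytoplasm and stays there after washing. That raises the signal around the nucleus and makes good import appear poor. The remedy in that case is 0.01% Triton X-100 in the reaction, with a test that nuclei still exclude antibodies, or 1% BSA as a second choice.

Your cytoplasm matches the no-cargo coverslips for both fragments, however, so there is no appreciable stuck cargo to remove. Adding detergent would give you another variable to validate for no gain. Finish in the standard way.

1. Permeabilize and wash all coverslips together, so that both fragments meet equivalent cells.
2. Use equal molar amounts of the two cargoes in portions of one master mix. A suitable recipe has cargo, importin β1 and NTF2 at 1 µM each and Ran at 2 µM, with your usual importin α and energy-regenerating system.
3. Include reactions lacking cargo, receptors or energy. Also check that nuclei exclude a dextran of about your cargo's size, as you would for any digitonin preparation.
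4. Allow 60 minutes at room temperature, then wash, fix and stain everything in parallel, including a DNA stain.
5. Acquire images at the same settings, making sure that the brighter fragment does not saturate the detector.
6. Outline at least 30 nuclei per condition using the DNA channel, and subtract the mean nuclear intensity of the no-cargo sample. Compare these corrected nuclear intensities, since dividing by a corrected cytoplasmic value near zero would give unstable ratios.
7. Repeat with independent cell preparations, and treat each preparation as one replicate.

If accumulation depends on receptors and energy and the difference repeats, you can report that the dimmer fragment shows less net import under these conditions.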